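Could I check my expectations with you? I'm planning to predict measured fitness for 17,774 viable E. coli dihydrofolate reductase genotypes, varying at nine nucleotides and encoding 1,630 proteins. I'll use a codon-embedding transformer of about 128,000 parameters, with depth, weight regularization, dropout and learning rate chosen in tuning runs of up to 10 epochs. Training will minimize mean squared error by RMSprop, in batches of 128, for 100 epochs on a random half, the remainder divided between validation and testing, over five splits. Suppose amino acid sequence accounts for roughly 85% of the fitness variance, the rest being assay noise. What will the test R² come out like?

Each genotype reaches the model as three variable codons and one noisy fitness value. If 15% of the variance is independent assay noise, even perfect knowledge of the protein effects gives a test R² of about 0.85. The question is how far below that ceiling training finishes.

A test genotype could encode a protein that the model has never met. However, there are about eleven genotypes per protein, and the 8,887 training examples supply five or six on average. Codon degeneracy is uneven, but probably only a few percent of test genotypes will lack a synonymous training partner. The model must learn which codons are equivalent, yet each codon recurs in many contexts. Simply averaging synonymous measurements would add error of roughly 0.15 divided by 5.5, or 0.03 of the total variance, suggesting an R² near 0.82 before allowing for unseen proteins.

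A training genotype, meanwhile, is presented 100 times with the same noise, under settings chosen within ten epochs. Early passes teach shared amino acid effects, while later ones can fit accidental differences between synonyms, so the final model may be past its best. If every test prediction inherited a full measurement's worth of noise, R² would fall to about 0.70. That is a pessimistic case. Although parameters outnumber examples, training involves only about 7,000 updates, dropout and weight regularization resist memorization, and predictions for new codon combinations tend to average over several neighbours. A loss of a few hundredths is more plausible.

The test R² should therefore come out at roughly 0.8, probably between 0.77 and 0.83, and be similar across the five splits. Keeping the checkpoint with the lowest validation loss would cheaply recover any late decline. The score will mainly describe prediction for new encodings of proteins already seen in training.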